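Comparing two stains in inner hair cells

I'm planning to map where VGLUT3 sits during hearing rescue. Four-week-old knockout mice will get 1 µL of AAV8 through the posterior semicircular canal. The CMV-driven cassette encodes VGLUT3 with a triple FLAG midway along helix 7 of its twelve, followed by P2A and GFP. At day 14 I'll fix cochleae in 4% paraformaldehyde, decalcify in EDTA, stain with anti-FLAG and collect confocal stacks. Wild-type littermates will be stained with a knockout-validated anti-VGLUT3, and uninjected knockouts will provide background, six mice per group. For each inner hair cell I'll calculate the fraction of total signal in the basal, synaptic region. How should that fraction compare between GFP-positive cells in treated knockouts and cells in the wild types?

The two fractions should match only if the tagged protein folds and travels like native VGLUT3. A membrane-spanning helix has roughly 20 to 25 mostly hydrophobic residues crossing a core about 3 nm thick. Triple FLAG adds about 22 residues, some 15 of them charged. Placed midway along helix 7, it doubles the segment's length. At roughly 2 to 3 kcal/mol per charge, insertion would cost tens of kcal/mol, against only a few favouring insertion of an ordinary helix. The helix will probably fail to insert properly, disrupting folding and possibly the topology of later helices.

Endoplasmic reticulum quality control acts over minutes to hours, so fourteen days of expression will not allow the protein to catch up. Most should be retained or degraded. GFP is released at P2A during translation and folds independently, so a bright green cell need not contain any working transporter.

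CMV overexpression and the use of different antibodies could also shift the comparison, but these are smaller concerns. Dividing by total signal cancels a uniform difference in staining efficiency, although it becomes unreliable if degradation leaves FLAG near background.

The basal fraction should therefore be lower in treated knockouts, with weak, perinuclear or reticular FLAG staining compared with the native vesicular signal that extends through the synaptic pole. It will not be zero, because some reticulum lies basally, and hearing rescue will probably fail. This would reflect the damaged construct and say little about where functional VGLUT3 goes. The simplest remedy is to express untagged VGLUT3 and use the validated antibody in both groups, since knockouts have no endogenous protein to confuse it with. If a tag is needed, it should move to a cytoplasmic terminus and be checked for localisation and hearing rescue.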